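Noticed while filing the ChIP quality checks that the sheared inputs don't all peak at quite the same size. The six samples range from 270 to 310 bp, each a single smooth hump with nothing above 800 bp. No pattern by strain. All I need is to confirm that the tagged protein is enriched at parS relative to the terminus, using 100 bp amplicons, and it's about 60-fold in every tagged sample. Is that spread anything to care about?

No, that spread is fine. Peaks from 270 to 310 bp are ordinary variation between sonicated samples, and a single smooth hump with nothing above 800 bp is what you want. The fragments are comfortably longer than your 100 bp amplicons, and any small effect on amplification is largely accounted for by normalising each IP to its own input.

A 40 bp difference couldn't produce 60-fold enrichment, and you see the same result in every tagged sample. There's no need to reshear or repeat anything. Note the size range with the quality checks, keep the same sonication settings and carry on.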